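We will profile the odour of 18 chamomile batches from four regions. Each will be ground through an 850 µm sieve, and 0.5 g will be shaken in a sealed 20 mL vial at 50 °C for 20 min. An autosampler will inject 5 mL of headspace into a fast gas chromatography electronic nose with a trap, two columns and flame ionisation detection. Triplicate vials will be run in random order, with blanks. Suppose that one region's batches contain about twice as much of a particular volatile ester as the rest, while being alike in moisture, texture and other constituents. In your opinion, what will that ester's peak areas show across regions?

Let's follow the ester from powder to detector. The peak area is the amount in the sample, multiplied by the fraction entering the headspace, the fraction transferred through the trap, and the detector response. We are comparing one compound with itself, so the response factor cancels, and we need to ask whether the two fractions cancel too.

The first place they might not is the vial. Dried chamomile holds volatiles in oil, waxes and plant solids, and 20 minutes at 50 °C may not bring it to equilibrium. To erase a twofold difference, though, the richer batches would have to release their ester only half as efficiently. That would need a substantial difference in water, oil or particle structure, and we are told that these batches are alike. With the same grinding, mass and timing, even incomplete release should give about the same fraction from each. The ester is also diluted in the plant matrix, so its vapour pressure should rise nearly in proportion to its content, well short of saturation.

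Next we have the instrument. A 5 mL injection could overload the trap or a narrow column, compressing the larger peak. However, flame ionisation has a very wide linear range, and gently warmed dried herb is unlikely to give a load that hides a doubling. A neighbouring peak could also merge with ours in such a fast separation. If it were as large as the ester's usual peak, we would see 1.5-fold instead of twofold, but two columns of different selectivity give us a good chance of resolving it on at least one.

So we should expect that region's ester peak areas to be about twice those of the other three, which should resemble one another. The ratio should hold on each column where the peak is resolved, even though the absolute areas may differ between columns.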